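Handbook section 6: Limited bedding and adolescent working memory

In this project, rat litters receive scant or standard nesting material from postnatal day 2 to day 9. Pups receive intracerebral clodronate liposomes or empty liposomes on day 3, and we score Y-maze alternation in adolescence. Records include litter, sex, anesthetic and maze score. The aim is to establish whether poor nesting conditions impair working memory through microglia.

1. Include uninjected and saline pups alongside both liposome groups in each bedding condition. This matters most, because empty liposomes can themselves change newborn microglia. With liposome groups alone, an apparent rescue could reflect prevention of a deficit that required both stress and our intervention.
2. Examine microglia roughly 24 hours after saline or empty liposomes. Count unbranched cells as a percentage, since mean branching can hide changes. A shift either way counts.
3. Compute scant minus standard bedding scores for each treatment and sex. Compare them through interaction contrasts with confidence intervals, because separate significance tests do not show that effects differ.
4. Credit microglia with a role in stress alone when clodronate reduces a deficit common to all three controls. Impairment confined to empty liposomes suggests the vehicle contributes. Impairment in both injected controls, sparing uninjected rats, implicates the procedure.
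5. Measure depletion's duration and its effects under standard bedding, since cells return and depletion itself can impair alternation.
6. Describe a combined challenge as a possibility until these groups test it, because direct behavioral evidence is lacking.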